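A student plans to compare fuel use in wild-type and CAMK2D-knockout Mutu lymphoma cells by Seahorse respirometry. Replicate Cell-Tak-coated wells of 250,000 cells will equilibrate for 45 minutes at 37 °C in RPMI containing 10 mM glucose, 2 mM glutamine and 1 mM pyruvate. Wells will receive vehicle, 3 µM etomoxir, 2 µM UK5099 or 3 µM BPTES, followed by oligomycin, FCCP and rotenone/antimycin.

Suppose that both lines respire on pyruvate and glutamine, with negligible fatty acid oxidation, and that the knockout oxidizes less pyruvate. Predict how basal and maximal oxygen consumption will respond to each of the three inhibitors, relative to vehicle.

I start with what each drug removes. UK5099 blocks mitochondrial pyruvate import, whether the pyruvate comes from glucose or the medium. BPTES blocks glutaminase, and etomoxir blocks long-chain fatty acid entry through CPT1.

Could etomoxir lower respiration even though these cells burn almost no fat? It can inhibit complex I and adenine nucleotide transport and disturb coenzyme A pools, but these effects generally need tens to hundreds of micromolar. At 3 µM it should inhibit CPT1 substantially while staying well below that range, so I would not expect a false appearance of fatty acid dependence.

I also wonder whether switching fuels could hide a real contribution. Basal respiration is set mainly by ATP demand, so when one fuel is blocked, the other can cover much of the shortfall. That could readily make basal effects small. After FCCP, substrate supply is much more likely to be limiting, and compensation should be incomplete. This makes maximal respiration the more sensitive readout, and means that the two inhibitors' effects need not add up to total respiration.

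I therefore predict that etomoxir will leave basal and maximal oxygen consumption essentially at vehicle levels in both lines. UK5099 should cause a small to modest basal decrease and a clearer fall in maximal respiration, with a smaller effect in the knockout because it has less pyruvate oxidation to lose. BPTES should also lower maximal respiration in both lines, with a smaller, possibly slight, basal decrease. Its proportional effect may be greater in the knockout if glutamine supplies more of the remaining respiration, although reduced pyruvate use does not guarantee that. Comparing each line with its own vehicle wells, I expect the clearest genotype difference to be the knockout's blunted loss of maximal respiration with UK5099.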